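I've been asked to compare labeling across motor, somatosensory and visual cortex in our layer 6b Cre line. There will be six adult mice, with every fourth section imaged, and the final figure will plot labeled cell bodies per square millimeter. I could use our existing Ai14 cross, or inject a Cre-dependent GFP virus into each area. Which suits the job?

I pause at using a single label to decide where there is much and where there is little. Whenever a method is just strong enough for the obvious cases, faint ones can register as nothing. For axons this is a real problem: Ai14 can reveal layer 6b's thalamic projection and leave its callosal one invisible, probably because fine, scattered fibers give too little signal. If I were ruling out a projection, I would need strong viral labeling on one side and a search of the target.

But my figure counts somata, and mapping those is something reporter crosses do well. An unseen axon removes no cell from the count. Injections would also make the numbers depend on viral spread. I will use the Ai14 cross, keep imaging settings constant, and count all three areas in the ordinary way.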